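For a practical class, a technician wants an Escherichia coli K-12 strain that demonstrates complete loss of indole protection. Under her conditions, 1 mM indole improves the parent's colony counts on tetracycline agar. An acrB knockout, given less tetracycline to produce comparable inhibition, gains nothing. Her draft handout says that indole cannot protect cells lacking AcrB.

**Is the handout justified?** It is premature, because a knockout can change how much indole is protective, even when antibiotic inhibition is matched.

**Which plates would settle it?** She should test each strain at 0, 0.05, 0.1, 0.25, 0.5, 1 and, if tolerated, 2 mM indole, with and without tetracycline, comparing surviving fractions. If none helps, she should try nearby tetracycline levels. Repeatable benefit anywhere refutes her sentence. Uniform failure, reversed by complementation, supports it within that range.

**Can she predict the best dose?** She cannot, since the limited evidence mainly concerns Pseudomonas.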